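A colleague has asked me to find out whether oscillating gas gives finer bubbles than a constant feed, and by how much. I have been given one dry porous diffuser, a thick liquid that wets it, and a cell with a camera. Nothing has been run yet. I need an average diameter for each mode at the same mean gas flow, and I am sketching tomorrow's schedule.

Order matters most here. Once oscillated, the diffuser may give steady bubbles a quarter to nearly half smaller, probably because liquid enters its pores. This lingers for half an hour, perhaps until it is dried, so interleaving or an oscillating warm-up would shortchange the oscillator.

I will therefore set up on constant feed, let size settle and capture every baseline before any pulsing. Then I will oscillate and calculate 1 − (oscillatory mean/original mean). The memory is not widely tested, so I will look for it afterward with steady readings that stay outside my baseline.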